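What disappears under an inhibitor includes everything the inhibitor touches, whatever its label says.

Microbiologists add catalase to honey to destroy peroxide, and count the lost antibacterial activity as peroxide's share. Yet catalase can also weaken another antibacterial ingredient, methylglyoxal, inflating that share. They catch this by testing catalase against methylglyoxal alone. The general safeguard is to measure the other contributor separately.

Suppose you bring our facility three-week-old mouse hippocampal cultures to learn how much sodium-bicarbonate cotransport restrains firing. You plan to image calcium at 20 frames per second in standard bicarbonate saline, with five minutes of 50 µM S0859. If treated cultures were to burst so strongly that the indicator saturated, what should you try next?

A lower-affinity indicator would sharpen the number, but it would still rest on one subtraction. Here S0859 stands for catalase and GABA-mediated inhibition for methylglyoxal. Both inhibition and, by hypothesis, transport restrain firing, so losing the former would inflate the latter's apparent importance.

This dose can wipe out postsynaptic GABA-A responses within minutes while glutamatergic currents continue. We advise booking a patch rig next. Apply 30 µM isoguvacine focally in tetrodotoxin, with defined pipette chloride and strong pH buffering, and measure conductance across several voltages before and during S0859. If it falls, titrate gabazine to a similar block and repeat your imaging. Similar bursting would mean that receptor block could explain everything. Claim a transporter role only if a manipulation that preserves GABA-A conductance, preferably genetic, reproduces the effect.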